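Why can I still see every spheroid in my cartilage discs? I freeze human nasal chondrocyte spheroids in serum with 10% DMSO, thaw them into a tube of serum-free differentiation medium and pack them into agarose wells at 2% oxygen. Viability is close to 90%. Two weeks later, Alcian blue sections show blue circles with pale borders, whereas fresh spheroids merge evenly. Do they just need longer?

Don't count on time, because such seams persist. Going straight into serum-free medium can kill the outermost cells, which then line every joint while barely denting overall viability. Oncotic shock from sudden protein loss is the suspected, unproven cause.

Thaw another 1 mL vial at 37 °C. Using warm solutions, remove the DMSO in 10 mL of medium containing 90% serum. Give five minutes in 50% serum and five in 10%, then wash into serum-free medium. Evidence is limited, so compare both routes by confocal live/dead imaging and later staining.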